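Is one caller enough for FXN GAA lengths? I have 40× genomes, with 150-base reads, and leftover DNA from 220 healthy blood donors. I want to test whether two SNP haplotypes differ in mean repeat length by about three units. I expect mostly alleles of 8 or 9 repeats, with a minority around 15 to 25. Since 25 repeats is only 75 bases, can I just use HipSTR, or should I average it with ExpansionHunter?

Neither option is reliable enough for a three-unit difference. Fitting inside a read does not guarantee a correct call at this Alu-embedded repeat. Short-read calls can differ from long-read amplicons in most people with longer normal alleles, and both programs are affected. Worse, HipSTR often omits the longer allele altogether, which pulls down the mean of whichever haplotype carries it. Averaging callers just carries that error into your answer.

Keep the genomes for assigning SNP haplotypes. For lengths, run long-range PCR across the repeat, look at the products on a gel, purify them and sequence them by nanopore. Around 3,000 reads through the repeat per donor supports a consensus for both alleles, though nobody has pinned down the minimum. Genotype with TRGT and view the reads, especially if a call contradicts the bands or haplotype.

Stick to one basecalling model, and compare a subset with capillary fragment sizes before presenting counts as exact, because extra reads won't cure systematic bias.

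It costs DNA, money and time, but budget for amplicons on all 220 donors.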